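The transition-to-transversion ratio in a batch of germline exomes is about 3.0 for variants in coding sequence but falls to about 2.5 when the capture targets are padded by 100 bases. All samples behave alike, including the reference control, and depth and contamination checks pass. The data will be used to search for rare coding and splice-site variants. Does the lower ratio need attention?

No, both values are what you would expect. Coding sequence has a ratio near 3.0 because it is rich in CpG sites and selection removes proportionally more transversions. Padding adds intronic and untranslated sequence, which is closer to the genome-wide 2.0 to 2.1, so the combined figure falls to about 2.5. The matching reference control supports that explanation.

Carry on with the padded calls, since they retain splice-region variants, and don't tighten filters to raise the ratio. Coverage falls away from the exons, so check depth, genotype quality and the reads for any flanking candidate, and use SpliceAI to prioritise those beyond the canonical splice sites. Record both ratios with their interval files as a baseline for future batches.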